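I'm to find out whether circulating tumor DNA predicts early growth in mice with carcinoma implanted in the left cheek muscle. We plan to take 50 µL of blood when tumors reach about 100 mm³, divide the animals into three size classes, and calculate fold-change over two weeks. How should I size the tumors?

Calipers would be handy, but they would enclose a small target together with its surroundings. Whenever a total is credited to one contributor, that contributor is inflated, especially while it is minor. Microbiologists meet this when they infer benzene breakdown from nitrite: diluted cultures make nitrite before touching the benzene, probably by feeding on vitamins.

My early nitrite would be ordinary muscle. I could end up blaming the DNA assay for missing tumors that were barely there.

In the mouse cheek, a caliper reading near 100 mm³ can mean almost no tumor, even if taken twice and blind. So I'll get baselines by CT, with 0.2 mm voxels, and have software subtract the mirrored healthy side. I'll inspect the overlays, rescan some mice after repositioning, and enroll only well above that error. Both size classes and fold-changes will come from scans. If I can't get the scanner, I'll bleed on a fixed day, abandon classes and ratios, and compare DNA with later absolute volume.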